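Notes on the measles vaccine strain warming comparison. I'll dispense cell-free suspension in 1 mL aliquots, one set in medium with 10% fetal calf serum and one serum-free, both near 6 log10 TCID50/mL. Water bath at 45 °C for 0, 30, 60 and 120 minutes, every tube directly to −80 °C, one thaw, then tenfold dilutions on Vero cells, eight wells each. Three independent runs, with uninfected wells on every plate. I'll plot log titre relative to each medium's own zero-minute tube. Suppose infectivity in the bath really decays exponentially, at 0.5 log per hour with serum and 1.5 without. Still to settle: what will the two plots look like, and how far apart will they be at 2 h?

Both plots will be straight lines starting at zero, and at 2 h they will be 2 logs apart, a 100-fold difference in surviving fraction. With serum, the 30, 60 and 120 minute points should fall at −0.25, −0.5 and −1.0. Without it, they should fall at −0.75, −1.5 and −3.0.

The lines are straight because exponential decay removes the same number of logs in each interval. The freeze and thaw may cost some infectivity too, probably more without serum, so could that widen the gap? It would have to remove a different fraction from heated and unheated tubes of the same medium, and I have little reason to expect that. Every tube, including the zero, is frozen and thawed once, so each medium's loss cancels when I subtract its own baseline.

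Final titres will be about 5 and 3 log10 TCID50/mL before freezing, leaving room for that loss within the assay's range. Individual titrations will scatter by roughly 0.2–0.3 log, so three runs should resolve the two slopes easily.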